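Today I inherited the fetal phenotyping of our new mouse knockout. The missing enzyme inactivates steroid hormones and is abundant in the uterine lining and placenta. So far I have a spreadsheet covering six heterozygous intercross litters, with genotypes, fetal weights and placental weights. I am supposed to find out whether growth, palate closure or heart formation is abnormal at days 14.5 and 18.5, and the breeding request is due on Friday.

Ordinarily I would call the wild-type littermates normal, but that would conceal anything happening to the entire litter. These fetuses develop inside a carrier mother, beside mutant placentas. They could be delayed themselves.

So my request needs wild-type × wild-type pairs running in the same weeks as the intercrosses, for both ages. I will draw them from our colony and match age and parity. Dams are my replicates between crosses, and the spreadsheet gives me a rough between-litter variance for choosing numbers.

That makes four groups, and I must never merge the two wild-type ones. Null minus wild-type littermate tells me what fetal genotype does. Wild-type littermate minus the new controls tells me what the cross does. Adding them gives the total. Each age gets its own model with cross, genotype, sex, litter size and a random litter term.

I will score defects blind, plot them against weight and see whether they persist near term.

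The precedent is only Dio3 on one background, so my baselines may agree. If the interval is tight around zero, littermates will do for that outcome. Otherwise, I will check mating times and litter sizes and report both.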